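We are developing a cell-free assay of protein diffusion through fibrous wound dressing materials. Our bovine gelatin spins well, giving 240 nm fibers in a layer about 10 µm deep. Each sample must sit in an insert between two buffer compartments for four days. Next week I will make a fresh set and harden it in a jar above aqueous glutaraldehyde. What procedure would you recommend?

Lay down about 175 µm of polyvinylpyrrolidone (PVP) fibers first, then spin the gelatin onto them. In that damp jar, gelatin alone can coalesce, so you could end up measuring diffusion through a film. Diluting the glutaraldehyde would cost you the four-day lifetime. The PVP seems to soak up moisture, turning into a soluble film while the gelatin retains its pores.

Keep the two-layer sheet in a desiccator until use. Working in a fume hood, seal it above 25% glutaraldehyde for 90 minutes at room temperature. Secure it in the insert before any water or ethanol touches it, taking care not to crack the backing. Soak off the PVP, quench with 2 M glycine for four hours, rinse twice with buffered saline, and equilibrate in assay buffer.

This approach has had little testing, so process an unbacked sample under matching conditions. Inspect both surfaces by electron microscopy and size about 100 gelatin fibers before and after exposure. You want separate fibers of unchanged width.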